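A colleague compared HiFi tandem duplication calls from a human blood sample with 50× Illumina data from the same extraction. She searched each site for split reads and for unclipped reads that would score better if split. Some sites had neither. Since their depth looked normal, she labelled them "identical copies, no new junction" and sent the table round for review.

The label is premature. Expect roughly three quarters of such duplications to have distinguishable junctions, usually poorly sequenced. Ordinary depth hides this by including noisy reads and other copies. She should assemble and verify each alternative allele, then calculate the fraction of read-length, breakpoint-crossing windows that score better against the reference with the duplication added than without it. Below 0.3 indicates an uninformative junction. Next she should map the Illumina reads to that allele and count error-free crossings. Fewer than five, with a fraction of at least 0.5, suggests poor sequencing. Her supported duplications provide the baseline.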